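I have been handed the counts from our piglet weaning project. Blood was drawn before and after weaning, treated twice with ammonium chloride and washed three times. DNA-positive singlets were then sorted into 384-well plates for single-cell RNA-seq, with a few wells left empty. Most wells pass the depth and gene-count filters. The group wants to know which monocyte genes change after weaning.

What catches my eye is the DNA gate. It proves that each droplet held a nucleus, but pig red cells and reticulocytes have none and can travel alongside unseen. The monocyte would still get that well through the filters. In mouse blood, globin can reach roughly two wells in five despite thorough cleanup. I cannot assume that rate for pigs, so I will measure it.

For each well, I will average log(CPM + 1), where CPM means normalised counts per million, across the annotated adult alpha and beta globins. I will also note globin's share of all counts. Separate histogram peaks, with the genes rising together, would suggest co-sorted cells, while an even background shared by empty wells would suggest ambient RNA. I will cut tiers at the valleys, or keep the score continuous if there are none.

Deleting positive wells could waste much of the experiment. I will keep clear monocytes with enough non-globin reads and fit expression ~ piglet + weaning + tier. Then I will tabulate tiers by piglet, plate and time point, and confirm my hits in globin-free wells.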